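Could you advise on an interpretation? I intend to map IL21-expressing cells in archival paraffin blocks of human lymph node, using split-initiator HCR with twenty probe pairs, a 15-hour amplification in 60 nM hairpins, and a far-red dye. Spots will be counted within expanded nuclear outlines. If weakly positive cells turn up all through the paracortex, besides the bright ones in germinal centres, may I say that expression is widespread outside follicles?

Your claim would rest on the faintest signals from an amplifier that is given both plenty of material and plenty of time. Amplifiers are seldom perfectly silent without their trigger, and generous conditions let their stray output accumulate. A small addition hardly alters a strong positive, but it can turn a negative into a weak one.

Here the stray output would come from the hairpins, which at 60 nM overnight can leave nonspecific signal, probably because some lodge in the tissue or assemble unprompted. The germinal centres would still look right and lend the slide credibility, while silent paracortical cells gained a few spots each. You would overestimate how far expression extends, by an amount that only controls can reveal.

Before making the claim, treat hairpin concentration as something to optimise, just as you would incubation time. Overnight amplification at 6 nM each is reported to be cleaner while still allowing cells to be classified. It has worked in lymph node, although the size of the benefit is unmeasured. Keep your 15 hours, and stain neighbouring sections at 6, 20 and 60 nM, with and without probes. Add a section without hairpins to identify autofluorescence. Choose the lowest concentration that retains even the faintest convincing germinal centre positives and, since dilution could also hide real weak cells, ask at each concentration whether paracortical counts exceed those in the matching no-probe section.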